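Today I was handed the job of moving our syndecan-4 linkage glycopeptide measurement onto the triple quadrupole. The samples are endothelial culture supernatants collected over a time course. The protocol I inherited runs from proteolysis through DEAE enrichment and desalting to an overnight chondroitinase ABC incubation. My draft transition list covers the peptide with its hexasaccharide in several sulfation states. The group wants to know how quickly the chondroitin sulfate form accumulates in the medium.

I will record only the masses I request, so digestion has to be right first. DEAE also collects nucleic acids, which can inhibit the lyase enough to leave mainly octasaccharides by morning. My transitions would read that as less glycopeptide. I will add two hours of benzonase at 37 °C with magnesium after desalting, then heat-inactivate and ultrafilter before the chondroitinase. I will also monitor remnants heavier by multiples of 379.1115 Da, allowing extra sulfates. Since I cannot predict the effect in these cultures, I will compare aliquots with and without nuclease.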